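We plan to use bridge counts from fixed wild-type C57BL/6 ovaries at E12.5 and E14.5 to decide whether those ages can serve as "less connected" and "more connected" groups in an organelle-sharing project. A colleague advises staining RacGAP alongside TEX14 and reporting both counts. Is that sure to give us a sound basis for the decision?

With TEX14 alone, you would rank E12.5 lower because it labels about half of RacGAP rings then, versus about 90% at E14.5. RacGAP rings per germ cell do not increase.

Yes, reporting both will reveal how the ranking depends on the marker. It cannot certify which age is more connected, because the approach has never been compared with direct connectivity measurements.

1. Co-stain RacGAP, TEX14 and VASA, so that rings and germ cells come from the same tissue.
2. Use 0.5 µm z-steps and score three sections 10 µm apart, to resolve rings without recounting them.
3. Tally germ cells and each marker's rings between them separately, since requiring overlap halves the early count. Score partial labeling consistently.
4. Report both counts per germ cell and the TEX14-positive share. Recheck staining and staging if shares are unexpected, because weak RacGAP can hide the gap.
5. Name the groups by age, since RacGAP-only rings may be either young bridges or midbodies. Measure connectivity directly before attributing any difference in organelle sharing to it.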